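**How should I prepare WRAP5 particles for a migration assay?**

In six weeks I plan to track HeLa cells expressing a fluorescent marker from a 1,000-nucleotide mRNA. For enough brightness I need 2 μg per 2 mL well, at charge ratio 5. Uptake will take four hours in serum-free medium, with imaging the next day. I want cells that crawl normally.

**Best answer**

Most people would worry about serum blocking delivery, but your uptake medium has none.

What you haven't specified is how long the ingredients will sit together. Mixtures can go on changing after the last pipetting step, so one recipe can yield different reagents. In DNA work, a polymerase left in a finished reaction keeps extending spare primers during the next incubation, making unwanted duplexes.

Your peptide and mRNA also change on standing, although here that helps. Fresh particles at your dose damage membranes, probably through excess free peptide, so mixing on the day could leave you tracking injured cells.

Particles stored already mixed for 30–90 days tend to be much gentler and still express well, though the evidence is thin. Make yours now, with 6 nmol of peptide per 2 μg of mRNA, in equal volumes of 5% glucose. Add mRNA to peptide, wait 30 minutes, sonicate for five and store at 4 °C. Before imaging, test them beside a fresh mix, and use them if lactate dehydrogenase leakage is lower and brightness is adequate.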